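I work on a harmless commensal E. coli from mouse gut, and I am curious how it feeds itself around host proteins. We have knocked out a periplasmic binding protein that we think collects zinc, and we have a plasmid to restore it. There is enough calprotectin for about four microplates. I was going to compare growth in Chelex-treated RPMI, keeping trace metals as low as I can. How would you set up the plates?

Growth under calprotectin reflects a shortage of manganese as well as zinc. Good zinc uptake cannot make up for missing manganese, so keeping everything low may drag your parent strain down to the knockout's level. Build the experiment around wells containing 25 µM manganese and no zinc supplement.

Spend your first plate checking doses, timing and manganese tolerance. The approach comes from a single mutant of a different species, other groups have had mixed outcomes, and the minimum useful manganese level is unknown.

For the medium, add 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄ to your RPMI, plus 31.25 µM MnCl₂, which becomes 25 µM after mixing. Put 80 µL in each well with 20 µL of calprotectin in buffer (20 mM Tris, pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol, 3 mM CaCl₂). Aim for final doses from 0 to 400 µg/mL. Every 24 µg/mL ties up 1 µM manganese, so about 8 µM remains at the top.

Give overnight cultures an hour at 1:20 in plain Chelex-treated RPMI, then dilute them 1:50 into the wells. Alongside the main series, run one without either metal, one with just 25 µM zinc, and one with both. You are looking for a knockout that falls behind on manganese alone and recovers when zinc is supplied. Don't rely on recovery by itself, as excess zinc also occupies the protein's manganese site.

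View the full curves before normalizing the 10–12 hour values to the matching strain and medium without protein. Skip the IC50 if the fit fails to converge. Only add a little zinc if a strain won't grow in the protein-free manganese wells.

Finish with about 10–25 µM TPEN in rich broth, testing rescue by zinc and by your plasmid. Questions about manganese import or calprotectin's total potency would need a different design.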